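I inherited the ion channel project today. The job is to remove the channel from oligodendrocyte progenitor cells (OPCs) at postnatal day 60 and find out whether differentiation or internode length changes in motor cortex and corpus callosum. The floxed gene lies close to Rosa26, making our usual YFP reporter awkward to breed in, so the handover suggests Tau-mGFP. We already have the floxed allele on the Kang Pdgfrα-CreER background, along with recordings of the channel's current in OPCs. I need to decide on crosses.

My instinct is to change only the reporter, but Kang's specificity with Rosa26-YFP does not guarantee specificity elsewhere. With Tau-mGFP it can give so much GFP throughout the CNS that I could not pick out OPCs or new oligodendrocytes at day 7 or day 30. I cannot count on titrating it away, since it can happen with just one tamoxifen dose. The evidence is slim, and neither the labeled cell types nor the dependence on tamoxifen is established.

First, I will obtain the less efficient Rivers Pdgfrα-CreERT2 line for tracing. The names are almost identical, so I must check where the stock came from.

Second, I will pilot that cross at days 7 and 30 alongside vehicle-treated and Cre-negative mice. Cohort breeding waits until GFP and PDGFRα staining shows individually resolvable lineage cells.

Third, I will score three green populations, because a subset of OPCs will be labeled too. PDGFRα-positive cells are OPCs, PDGFRα-negative cells without internodes are premyelinating, and cells with internodes are myelinating. By day 30, I expect that last class to be roughly a fifth of labeled cells in motor cortex and three fifths in callosum. The fraction of OPCs labeled must agree between genotypes before I compare fates or internodes.

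Fourth, GFP does not prove deletion, so I will record currents with both drivers and use this estimate:

Rivers deleted fraction ≈ (mean current reduction with Rivers ÷ mean reduction with Kang) × Kang deleted fraction.

If only half the OPCs lose the channel, a real phenotype could look weak or absent.

Fifth, I will confirm the outcome, particularly a negative one, using Kang without Tau-mGFP. Those mice get 0.2 mg/mL EdU in their water from day 7 for about 24 days. After checking that nearly all OPCs are labeled, I will compare EdU-positive, CC1-positive cell densities. OPC density and survival measurements also belong with this driver.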